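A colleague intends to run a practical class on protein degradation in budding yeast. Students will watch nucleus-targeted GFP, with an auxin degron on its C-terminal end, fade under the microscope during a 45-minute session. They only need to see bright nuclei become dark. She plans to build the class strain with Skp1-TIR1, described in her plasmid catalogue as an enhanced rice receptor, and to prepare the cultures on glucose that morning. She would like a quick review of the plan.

I would change the receptor. The Skp1 fusion was meant to improve degradation, but it clears this type of nuclear reporter in about two hours, so the students would leave before the nuclei went dark. Plain TIR1 takes about 20 minutes. Nobody knows why the fusion is slower.

What the fusion offers is an intact starting level, since plain TIR1 removes roughly 30% of the reporter before any auxin is added. That matters little in a demonstration, as long as the nuclei remain easy to see.

Timing varies with the construct, so she should rehearse with both receptors, a tagged strain with no receptor, and a strain whose GFP has no degron. Before treatment, the two controls will show what the tag does, and any extra dimming with a receptor is leak. She should then give all four 1 mM NAA in early log phase and image frequently at the start. Provided its nuclei are clearly visible beforehand and fade within the session, the plain TIR1 strain should go to the class.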